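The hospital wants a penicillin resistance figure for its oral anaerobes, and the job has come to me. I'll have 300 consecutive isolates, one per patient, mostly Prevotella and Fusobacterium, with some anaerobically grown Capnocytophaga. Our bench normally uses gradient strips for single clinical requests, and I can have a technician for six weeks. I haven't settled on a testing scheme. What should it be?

Repeat cultures from the same patient are the usual worry in such surveys, but one isolate per patient disposes of that.

What concerns me more is borrowing an everyday test to measure a population frequency. A small, steady offset from the reference method can look harmless in any one reading. Once readings are divided into two classes, however, that offset moves borderline cases into the same class again and again.

For penicillin strips in these organisms, the offset is downward, and its cause hasn't been established. They may miss something like half of the resistant isolates, though that size is poorly supported and seems to differ by genus. Used alone, they could have me telling the hospital that penicillin covers more of these bacteria than it does.

I'll therefore treat the strip rate as a probable underestimate and build in confirmation of susceptible results. After strips on all 300, I'll run agar dilution on the resistant isolates and 100 randomly chosen susceptible ones. That means doubling dilutions spanning the breakpoint in supplemented Brucella blood agar, about 100,000 colony-forming units per spot, reference strains, and 48 hours of anaerobic incubation. With p as the confirmed strip-resistant fraction and q as the resistant fraction of my random sample, the figure for the hospital will be p + (1 − p)q.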